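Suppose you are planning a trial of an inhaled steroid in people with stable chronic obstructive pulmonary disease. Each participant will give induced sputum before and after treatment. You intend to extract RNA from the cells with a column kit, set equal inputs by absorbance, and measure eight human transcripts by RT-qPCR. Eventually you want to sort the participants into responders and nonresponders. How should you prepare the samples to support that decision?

RNA from this kind of sputum carries bacterial DNA, even after a genomic DNA eliminator column. Your spectrophotometer counts it as RNA, so your inputs are wrong, and human-specific controls will never tell you. My bet is that some bacteria survive lysis and shelter their DNA.

You could digest it, but that can take six DNase rounds and leaves higher Ct values than treating the cells with beads. I suspect all that digestion damages the RNA.

So take one million cells, add the recommended volume of RNeasy Plus Mini lysis buffer, and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Spin at 12,000 × g for 1 minute, pass the supernatant through that kit's eliminator column, and purify the flow-through. Endpoint PCR then detects no bacterial DNA, though bacterial RNA can still inflate your readings.

Keep the pairing, because beads don't clear the DNA with TRIzol, Direct-zol or TriPep. Confirm clearance with universal bacterial primers on RNA without reverse transcription, and use this extraction at both visits.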